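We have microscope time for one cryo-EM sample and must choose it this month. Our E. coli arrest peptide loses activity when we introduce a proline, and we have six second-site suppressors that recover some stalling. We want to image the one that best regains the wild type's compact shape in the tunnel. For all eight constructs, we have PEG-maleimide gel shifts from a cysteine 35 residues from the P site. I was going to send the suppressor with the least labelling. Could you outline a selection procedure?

Choosing the least labelled sample could spend your session on an extended chain. Position 35 can already be exposed even in compact chains, and exposed sites plateau at a level specific to the construct. That level can be roughly twice as high for a compact chain as for an extended one. Base the choice on how many residues each suppressor protects.

First, add single-cysteine constructs at about 20, 25, 30, 40 and 45 for every candidate. Positions 25 and 30 are likely to separate them best, but you need the outer sites to interpret those values. Keep extending any scan that fails to flatten at both ends.

Second, scan the wild type and the proline parent as your compact and presumed extended references. Confirm that their boundaries differ, because expectations for this assay come from only one peptide.

Third, react all isolated complexes side by side, repeating position 35. Two hours on ice with 1 mM of 5 kDa PEG-maleimide is suitable. Quench, precipitate peptidyl-tRNA and obtain f = shifted/(shifted + unshifted) from background-corrected bands.

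Fourth, and most importantly, calculate f/plateau separately for each candidate, using its own exposed sites. Write down the interval in which this ratio passes 0.5.

Fifth, verify that the protected cysteines take up label following RNase release. Do not reject a sample because only about half shifts.

Sixth, shortlist the suppressors whose interval has moved outward from the parent's to match, or come nearest to, the wild type's. Five-residue spacing may well leave ties.

Finally, use a separate arrest assay to choose a shortlisted candidate that stalls well enough for sample preparation. Arrest cannot replace the scan, as extended chains may stall and recompacted ones may remain partly defective. Whether the compaction is a local helix or spread along the chain is something labelling cannot settle, so take that question to the microscope.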